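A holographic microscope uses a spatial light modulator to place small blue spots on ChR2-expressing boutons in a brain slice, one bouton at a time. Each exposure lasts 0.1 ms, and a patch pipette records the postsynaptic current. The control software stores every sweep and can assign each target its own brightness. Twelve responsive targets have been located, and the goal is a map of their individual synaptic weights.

Most people would tune each target to 50% failures and average its successes. Consider what that average contains.

At pulse energy E = power × duration, the mean current is M(E) = S(E) × n(E) × q. Here S is success probability, n is mean vesicles per success, and q is quantal size. Discarding failures leaves A(E) = n(E) × q.

A equals the unitary weight only if n has its normal value. A propagated spike ensures this, but marginal light on a bouton may depolarize it slowly, admitting less calcium. Then n approaches one, giving delayed, scattered events perhaps 40% of full size.

It follows that E must rise until A and S both stop changing. Collect 80–100 trials per energy for each target, searching at least 10 ms after the pulse. Take A at the lowest plateau energy with short, steady latency. Establish isolation spatially, by checking that shifting the spot about one diameter abolishes the response.

The mechanism is inferred and reports conflict, so let each measured A(E) show whether your boutons behave this way.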